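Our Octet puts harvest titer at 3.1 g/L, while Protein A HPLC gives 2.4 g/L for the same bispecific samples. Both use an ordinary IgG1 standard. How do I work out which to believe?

I'd provisionally believe the HPLC. Octet infers concentration from binding rate, which depends on the molecule's size and affinity for the sensor, so an IgG1 can be a poor calibrator for a bispecific.

To settle it, quantify purified bispecific by A280 using its own extinction coefficient. Spike it into antibody-free spent medium at about 1, 2 and 3 g/L and run both methods against both standards. If they converge with the bispecific standard, calibration was the problem, and you should use that standard routinely.

Meanwhile, check the HPLC calculation. At 280 nm, multiply the result by the IgG1's mass extinction coefficient divided by the bispecific's, unless that correction is already applied.

If a gap remains, run the Octet at 1:20, 1:50 and 1:100 with standards in matching diluent. Corrected titers that drift with dilution suggest matrix interference or saturation, so use the range where they level off. Also check the HPLC flow-through for product and try a smaller injection, especially if one heavy chain has reduced Protein A binding.

Use whichever method gives dilution linearity and roughly 90 to 110% spike recovery. Both can count homodimers, half antibodies and aggregates, so you'll need SEC and intact mass to estimate how much is correctly assembled bispecific.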